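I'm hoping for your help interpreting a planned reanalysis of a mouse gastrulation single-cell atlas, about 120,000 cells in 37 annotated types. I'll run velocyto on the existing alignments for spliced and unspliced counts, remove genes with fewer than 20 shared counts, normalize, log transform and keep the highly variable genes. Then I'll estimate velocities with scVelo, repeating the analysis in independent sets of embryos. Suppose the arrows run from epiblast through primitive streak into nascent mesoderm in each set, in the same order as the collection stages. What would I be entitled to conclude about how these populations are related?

Unspliced counts are sparse and partly arise from internal priming, so they might carry too little information to orient the cells. However, intronic reads typically make up roughly 15 to 25% of such libraries, and gene filtering and averaging over neighbours recover useful signal from them. To explain this result, noise would have to produce the same direction in independent embryos and also match collection order, which the velocity model never sees. That is unlikely.

A systematic model error could repeat across embryos, since abrupt changes in transcription rate can reverse inferred velocities, and projected arrows partly follow the embedding. Here, though, the direction agrees with both sampling time and the established movement of epiblast cells through the streak. An artefact would have to reproduce the correct order by coincidence, so this concern mainly limits the interpretation of arrow lengths and fine branches.

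The result would support a reproducible, directed transcriptional progression from epiblast through primitive streak to nascent mesoderm, consistent with these being successive precursor and descendant states. This is a population-level conclusion. It would not show that every epiblast or streak cell becomes mesoderm, establish individual ancestry or transition times, or validate arrows elsewhere in the atlas.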